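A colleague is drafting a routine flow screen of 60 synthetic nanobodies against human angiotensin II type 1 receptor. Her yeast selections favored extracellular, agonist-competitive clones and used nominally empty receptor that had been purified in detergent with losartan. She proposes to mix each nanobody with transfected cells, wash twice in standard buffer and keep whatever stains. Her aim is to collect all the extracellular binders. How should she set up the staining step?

Stain each clone five ways: without ligand, with losartan, with each of two other antagonists, and with agonist. The draft would lose clones that bind the extracellular face only alongside a particular antagonist. Including the antagonists can roughly triple the yield for a few cheap wells.

She should first hold the cells at 4 °C for 30 minutes in 50 µL containing 10 µM ligand. Nanobody then goes in to reach 250 nM in 100 µL, for one hour. Both washes and the resuspension buffer need 5 µM of the same ligand. She should gate on receptor expression and judge each sample against receptor-negative cells given that ligand.

Two shortcuts should be refused. Replacing losartan with an analog can eliminate binding, even if only one functional group differs. Dropping the other antagonists misses clones that require a drug absent from purification and selection.

She should retain every clone that stains specifically anywhere, titrate it with and without ligand, and draw no conclusion about the binding face of the others.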